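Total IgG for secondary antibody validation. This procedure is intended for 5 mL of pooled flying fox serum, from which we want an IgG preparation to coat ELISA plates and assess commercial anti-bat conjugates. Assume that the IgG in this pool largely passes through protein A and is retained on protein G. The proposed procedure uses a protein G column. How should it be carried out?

A serum binding pattern arises from all the antibodies in the sample meeting the resin together. It can mislead when transferred to one recombinant antibody: black flying fox IgG1 made in CHO cells purifies on either resin, although serum from the family can favour G. Here the pattern belongs to the very pool being purified, so it applies directly.

1. Dilute the serum in neutral binding buffer and clarify it, because particles clog the bed.
2. Load it onto protein G within the stated capacity, since overloading loses IgG even on a suitable resin.
3. Save the flow-through so that any unbound antibody can be recovered.
4. Wash to baseline absorbance to remove albumin and other serum proteins.
5. Elute with 100 mM glycine, pH 2.7, and neutralise at once to limit acid damage.
6. Check for heavy and light chains on a reducing gel, then exchange into PBS for storage.

No further resin comparison is needed. Purify the pool on protein G and coat the plates with that material.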